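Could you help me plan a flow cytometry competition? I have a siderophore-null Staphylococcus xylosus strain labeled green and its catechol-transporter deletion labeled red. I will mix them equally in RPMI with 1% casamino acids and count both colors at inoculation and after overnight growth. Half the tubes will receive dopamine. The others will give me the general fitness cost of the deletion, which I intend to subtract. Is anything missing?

Check the medium first. Casamino acids can contain catechol-like iron carriers, so green cells may win through the transporter even without dopamine. Your subtraction would then remove the advantage you want to measure.

Compete washed cells without dopamine in RPMI with and without casamino acids, each with and without 20 µM FeCl₃. A supplement-dependent green advantage that iron erases suggests a hidden carrier. Confirm by complementation, since nobody knows how many products contain one. Then use plain RPMI, or add purified amino acids and repeat the check.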